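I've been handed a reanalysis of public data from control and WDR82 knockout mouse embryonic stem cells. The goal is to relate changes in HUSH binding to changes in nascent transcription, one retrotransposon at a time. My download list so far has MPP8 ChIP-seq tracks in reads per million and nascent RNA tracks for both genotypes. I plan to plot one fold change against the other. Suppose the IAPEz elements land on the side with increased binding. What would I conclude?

A quick plot would have me crediting IAPEz elements with gaining HUSH when they are losing it. In this knockout, the shared subunit MPP8 rises there relative to total reads, while the defining subunit TASOR falls. Filtering for validated targets won't help, because they qualify.

I need TASOR ChIP-seq from both genotypes. I'll select elements carrying both proteins in controls and plot TASOR change against transcription, with LINE-1s and LTRs apart. If I can't obtain it, I'll label the axis MPP8 and mark HUSH occupancy at LTRs and TRIM28-bound sites as undetermined.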